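When several materials feed one measurement, naming it after one of them exaggerates that material.

Users of our thermal analyser meet this when they estimate a polyamine coating on carbon nanotubes from weight lost in hot oxygen. The coated tubes probably burn along with the polymer, at temperatures that bare tubes withstand, so even a blank-corrected figure is too high.

Fluorescence users meet it when attaching dye to virus-like particles. Membrane vesicles from the producing cells come through the same purification and can take almost all the label, leaving a bright sample whose intended particles are barely marked.

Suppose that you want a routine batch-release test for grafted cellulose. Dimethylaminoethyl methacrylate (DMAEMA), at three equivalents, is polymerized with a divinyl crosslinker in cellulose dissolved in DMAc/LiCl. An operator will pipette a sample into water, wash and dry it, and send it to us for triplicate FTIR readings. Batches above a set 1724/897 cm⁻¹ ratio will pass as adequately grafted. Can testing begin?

This test assigns every ester group to a graft, so any other ester that survives washing will count towards a pass. Crosslinked PDMAEMA microgel accompanies the product as the vesicles do, and adds to the reading as nanotube carbon seems to. It can account for nine-tenths of the ratio, allowing poorly grafted batches through.

Nitrogen analysis rescues the nanotube measurement, but cannot help here, because graft and particle are made of the same monomer. Please remove the particles, which measure about 30 µm, before water locks them into the cellulose. Dilute each sample fivefold with DMAc/LiCl, centrifuge at about 1,450 × g for ten minutes, and filter through 10–16 µm sintered glass. Precipitate, wash and dry the filtrate's solids, and base your threshold on those.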